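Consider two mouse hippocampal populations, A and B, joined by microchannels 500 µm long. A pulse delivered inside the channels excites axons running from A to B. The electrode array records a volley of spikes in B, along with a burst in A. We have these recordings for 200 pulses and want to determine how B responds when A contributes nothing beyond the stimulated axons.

Each pulse launches spikes both ways. The wanted response requires excitable axons and B's synapses. The contamination additionally requires A's synapses, which turn backward spikes into bursts. Those synapses are therefore the selective target.

Tetrodotoxin attacks excitability, which both routes share. Calculated counterflow may fail in axon-packed channels, so roughly nine tenths of B's responses can disappear too.

It follows that A should receive the glutamate antagonists CPP and CNQX, each at 50 µM, with B's medium standing 2 mm higher. Seepage is inferred rather than measured, so verify that restimulation leaves A quiet and B responsive.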